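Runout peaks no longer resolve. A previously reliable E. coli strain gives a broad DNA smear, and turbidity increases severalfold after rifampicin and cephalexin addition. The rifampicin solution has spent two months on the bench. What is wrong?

Your rifampicin has almost certainly degraded. Active drug should stop mass increase fairly quickly, so a severalfold rise in turbidity means transcription is continuing. The cells keep initiating replication while cephalexin blocks division, giving filaments full of unfinished chromosomes.

For the next run:

- Dissolve fresh rifampicin at 30 to 50 mg/mL in DMSO, and store single-use aliquots in the dark at −20 °C. Make fresh cephalexin too.
- Add rifampicin at 150 to 300 µg/mL together with cephalexin at 10 to 15 µg/mL, at an OD600 of 0.1 to 0.2.
- Shake at the growth temperature for three to four hours, protected from light, then fix as usual.

To confirm the cause, split one culture between old and fresh rifampicin, with cephalexin in both. Within an hour, OD600 should level off with the fresh stock, while the old stock gives continued growth and long filaments. Blank against medium containing the drug, since it is coloured.

If growth continues with fresh stock, try another lot of powder and restreak from the freezer in case you have picked up a resistant mutant. If growth stops but the peaks stay broad, extend the runout and check staining with a previously good fixed sample.

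The smeared samples cannot give reliable origin counts, so repeat them and recheck other recent runs that used that bottle.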